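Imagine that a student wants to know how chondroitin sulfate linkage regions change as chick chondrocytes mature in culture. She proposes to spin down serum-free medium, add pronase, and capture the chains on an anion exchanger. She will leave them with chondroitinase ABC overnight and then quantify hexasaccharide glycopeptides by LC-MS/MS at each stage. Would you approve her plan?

Ask yourselves what else sticks to that resin. DNA and RNA are polyanions, and even spun, serum-free medium can contain them. We know from rat insulinoma cultures that they can inhibit the lyase, so that eight-sugar remnants dominate despite overnight digestion. For chondrocytes, that is a risk she needs to check. If it happened, her search would miss most of the signal, and a change in digestion might look like maturation.

So I would request two changes. First, she should put a nuclease ahead of the lyase. For 20 µg of chains, she needs 20 mU of benzonase, in 50 mM Tris-HCl at pH 8.0 with 1 mM calcium chloride and 2 mM magnesium chloride, for two hours at 37 °C. She then heat-inactivates, spins briefly, and washes the supernatant three times with water on a 10 kDa filter.

Second, because longer remnants can outlast that cleanup, she should search from six sugars to fourteen, allow for sulfate and sialic acid, and add up the intensity at each length. Approve the plan once both changes are in it.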